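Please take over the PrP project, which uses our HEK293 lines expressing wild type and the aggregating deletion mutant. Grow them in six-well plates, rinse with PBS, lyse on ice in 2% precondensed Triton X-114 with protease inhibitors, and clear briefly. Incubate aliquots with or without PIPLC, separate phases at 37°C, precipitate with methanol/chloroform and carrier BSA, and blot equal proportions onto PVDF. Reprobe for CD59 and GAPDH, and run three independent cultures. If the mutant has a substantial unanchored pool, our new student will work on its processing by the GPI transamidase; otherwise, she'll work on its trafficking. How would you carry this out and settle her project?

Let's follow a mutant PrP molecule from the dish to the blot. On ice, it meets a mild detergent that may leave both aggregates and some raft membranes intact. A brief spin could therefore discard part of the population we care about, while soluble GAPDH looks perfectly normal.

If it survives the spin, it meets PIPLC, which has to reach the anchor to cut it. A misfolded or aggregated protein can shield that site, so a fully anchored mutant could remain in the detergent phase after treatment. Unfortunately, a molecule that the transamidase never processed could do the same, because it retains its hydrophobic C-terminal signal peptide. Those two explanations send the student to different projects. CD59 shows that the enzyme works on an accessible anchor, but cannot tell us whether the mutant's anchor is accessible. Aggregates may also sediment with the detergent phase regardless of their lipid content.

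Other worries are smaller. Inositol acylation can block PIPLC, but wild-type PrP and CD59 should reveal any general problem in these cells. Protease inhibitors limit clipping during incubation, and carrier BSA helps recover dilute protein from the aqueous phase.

That leaves the molecule that turns up in the aqueous phase without any enzyme. Must it lack an anchor? Partitioning requires the lipid to contact detergent, and an aggregate could tuck its lipids inside while presenting a water-friendly surface. Anchored mutant would then pose as the very pool that decides the project, and CD59 would give no warning. Denaturing only the detergent phase would come too late for this material. Unfolding the whole lysate first should expose the lipid to both detergent and enzyme, provided we remove the denaturant before it can inhibit PIPLC.

I would make two changes. We bring lysate to 3 M guanidine before clearing or partitioning, then dilute and separate, saving the aqueous phase to compare with an undenatured aliquot. We then dilute the detergent phase until guanidine is near 0.04 M and digest, requiring CD59 to shift. If the mutant's aqueous pool moves into detergent on denaturation and leaves with PIPLC, she takes trafficking. If substantially more mutant than wild type still stays aqueous or resists cleavage, she takes transamidase processing.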